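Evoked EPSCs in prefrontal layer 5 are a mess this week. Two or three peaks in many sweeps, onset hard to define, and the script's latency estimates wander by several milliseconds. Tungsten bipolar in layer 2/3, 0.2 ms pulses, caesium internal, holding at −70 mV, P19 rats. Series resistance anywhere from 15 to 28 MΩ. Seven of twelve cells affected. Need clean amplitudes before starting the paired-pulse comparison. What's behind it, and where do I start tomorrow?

My best bet is polysynaptic recruitment: the stimulus fires local neurons, which add delayed EPSCs to the direct one. Start tomorrow with a weaker, more focal stimulus in fresh ACSF.

1. Test for recruitment first. Shorten the pulse to 0.1 ms, find threshold, and increase only until you get about 50 to 150 pA. Overlay 20 sweeps taken 10 to 15 seconds apart. A direct response has a fixed onset, with jitter under roughly 0.5 ms, while polysynaptic peaks wander and usually drop out first as you lower the current. If they persist, move the electrode or use an ACSF-filled glass pipette.
2. Since this began this week, look for a change in excitability or stimulus delivery. Check magnesium, potassium, bath temperature and the tungsten tips. If you use picrotoxin or gabazine, disinhibition is a strong suspect, particularly if bursts also occur without stimulation.
3. If inhibition is intact, some peaks could be IPSCs, which are inward at −70 mV with a high-chloride internal. Hold at your calculated chloride reversal, allowing for the junction potential, and see whether they vanish. If that is near 0 mV, switch to a low-chloride caesium methanesulfonate internal.
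4. Series resistance won't create extra peaks, but 28 MΩ blurs onsets and reduces amplitudes. Aim for under 20 MΩ with less than 20% drift. Include 2 to 5 mM QX-314 to prevent escaped spikes.

If weak stimulation still gives multiple peaks, use 4 mM calcium and 4 mM magnesium, as chlorides in phosphate-free ACSF, or add 50 µM D-APV. Changing divalents can alter the paired-pulse ratio, so use the same solution for every group.

For the existing data, inspect the overlays and measure the initial slope in a fixed window, since the script may be jumping between peaks. Before starting the comparison, test pairs at your shortest interval, because the second pulse can recruit late activity even when the first is clean.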